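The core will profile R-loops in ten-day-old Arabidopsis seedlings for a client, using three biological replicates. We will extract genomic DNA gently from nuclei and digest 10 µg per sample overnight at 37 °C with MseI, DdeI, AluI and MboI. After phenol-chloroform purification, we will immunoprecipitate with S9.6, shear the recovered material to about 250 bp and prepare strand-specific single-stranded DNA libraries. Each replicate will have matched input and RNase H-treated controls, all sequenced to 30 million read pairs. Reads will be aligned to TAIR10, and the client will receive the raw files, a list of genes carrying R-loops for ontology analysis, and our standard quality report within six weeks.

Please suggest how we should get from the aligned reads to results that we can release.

The four enzymes do more than fragment the DNA, because their sites also determine which sequences survive as usable pieces. MseI cuts AT-rich intergenic DNA very finely, and plant cytosine methylation can block some AluI and DdeI sites, so coverage will probably be uneven before any antibody is added. That could mislead a peak caller assuming uniform background, but the matched inputs share the digest and should account for most of it. Peak boundaries will still be approximate, which matters little for a gene list.

S9.6 also binds double-stranded RNA. That RNA may compete for antibody, but it should not enter a DNA library, and the RNase H controls will show whether the recovered DNA depended on a hybrid. Nuclear preparations carry some chloroplasts and mitochondria, whose R-loops could distort scaling. TAIR10 includes both genomes, however, so those reads are easily separated, and 30 million pairs should leave ample nuclear coverage.

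The library chemistry determines which read represents the captured strand. Since the DNA in a hybrid is complementary to its RNA, a sense R-loop should appear on the gene's template strand. Reversing that convention would swap the sense and antisense labels, though it would not change which genes carry peaks. I see nothing here that calls for extra experiments or a custom analysis.

Proceed with the standard pipeline. Keep uniquely mapped, properly paired, deduplicated nuclear reads, split them by strand according to the kit's orientation, and call peaks for each replicate against its input with MACS in paired-end mode at a q-value of 0.05. Retain peaks found in at least two replicates and reduced at least twofold by RNase H, then assign them to overlapping genes with their orientation. Release that list with the raw files and the usual report, including thresholds, replicate agreement and RNase H sensitivity.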